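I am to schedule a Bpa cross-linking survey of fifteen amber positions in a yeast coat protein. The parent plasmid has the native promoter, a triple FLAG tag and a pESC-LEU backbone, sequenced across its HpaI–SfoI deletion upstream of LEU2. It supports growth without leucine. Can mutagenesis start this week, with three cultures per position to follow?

Everything will descend from one standard vector, which makes me pause. A stock's incidental activities pass into every derivative, and replication only repeats their effects. Ordinary pESC-LEU carries a leucine tRNA gene starting 463 nucleotides before the LEU2 start codon, reported to greatly lower Bpa incorporation. With that backbone, I could miss the same real contact three times.

However that interference works, it requires the gene to be functional. The HpaI–SfoI deletion is exactly what inactivates it, and my parent has that deletion, confirmed by sequence. Every mutant will inherit it.

I can therefore start this week, with no backbone work. I'll put one amber codon in each construct and run the customary first few, including a known contact, with and without 0.5 mM Bpa and light. Then I'll take the full panel through in triplicate.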